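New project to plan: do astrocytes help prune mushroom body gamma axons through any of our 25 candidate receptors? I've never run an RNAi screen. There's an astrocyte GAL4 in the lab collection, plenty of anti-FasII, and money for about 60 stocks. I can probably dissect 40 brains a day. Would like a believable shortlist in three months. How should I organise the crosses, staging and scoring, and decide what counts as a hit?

Buy two non-overlapping RNAi lines per receptor, leaving ten stocks for controls and follow-up. Spend three weeks expanding stocks and piloting background-matched negatives, such as luciferase RNAi, against draper RNAi and dominant-negative EcR as positives. Include driver-only and no-driver animals, since a glial driver stock may hold up remodelling by itself. This can happen with repo-GAL4 at the neuromuscular junction at 29°C, though it may not apply to your driver. If yours impairs pruning alone, backcross or replace it. Confirm pupal astrocyte expression with UAS-GFP, and start screening only when you can recognise a positive blind.

Cross ten driver virgins to five RNAi males, staggering about 12 lines weekly with positive and negative controls, both carrying the driver. Collect white prepupae and dissect after 18 hours at 25°C, when the gamma lobes should be largely pruned. Collecting at 3 pm gives a 9 am dissection. Ten brains per line makes about 600 with controls, so allow five weeks, and book confocal time now.

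Score coded FasII stacks from 0 to 3, separately for intact axons and debris, because astrocytes may affect fragmentation or clearance. Count each brain as one sample. Fix the threshold after the pilot, for example at least half the brains scoring 2 or more when under 10% of negatives do.

Use the last month to repeat positives with 20 brains, checking astrocyte survival, developmental timing and persistence in young adults. Shortlist genes for which both lines repeat. Single-line hits need a third line or a mutant, and negatives may just reflect weak knockdown. If the pilot is weak, try 29°C with adjusted staging and a fresh driver-only check, or add Dicer-2 for long hairpins.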